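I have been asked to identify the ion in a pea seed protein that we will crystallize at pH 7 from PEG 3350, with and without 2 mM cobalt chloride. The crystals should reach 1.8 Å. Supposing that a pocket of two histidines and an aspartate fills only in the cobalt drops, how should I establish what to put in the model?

I am tempted to name the occupant after the ingredient that makes it appear. But a site samples everything in the drop, and a scarce, tight binder can probably rival an abundant, weaker one. With manganese salts, such pockets can hold mostly zinc that nobody added. For cobalt that is only my suspicion, though these ligands suit zinc well. If I look for cobalt alone, I could find some and credit it with the whole site.

So neither salt dependence nor a cobalt jump excludes a mixture, and I need the rivals' edges too. I will list candidates from emission spectra at about 12 keV on both kinds of crystal. After edge scans, I will collect low-dose data from one crystal near 7.66 and 7.76 keV for cobalt, at 9.60 and 9.70 keV for zinc, and around any other detected metal's edge. I will normalize the site's peaks to ordered sulfurs, and model a mixture if more than one element jumps.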